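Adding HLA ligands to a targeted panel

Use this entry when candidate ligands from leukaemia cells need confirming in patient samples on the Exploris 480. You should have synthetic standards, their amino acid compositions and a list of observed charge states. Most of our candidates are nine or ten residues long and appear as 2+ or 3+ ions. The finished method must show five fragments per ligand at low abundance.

These spectra arise when HCD collisions break protonated peptides. Protons not held by basic side chains probably let this happen at far lower normalized collision energy (NCE).

1. Flag ions whose charge exceeds their Arg, Lys and His total, disregarding the N-terminus. They benefit most often.
2. Expect flagged short 3+ ions near the mid-teens, possibly ten units below 2+. Do not round up into the twenties, because five fragments can already be strong at half the default.
3. Infuse standards with separate isolation windows, since estimates need checking. Acquire five scans at each even NCE from 4 to 42, randomized against drift.
4. Remove precursor-derived ions and fragments below three residues, which identify little.
5. Average the scans and maximize the fifth-ranked fragment's absolute intensity, because it limits detection. Check for a fall on both sides, and tolerate leftover precursor.
6. Call the benefit clear at 1.5 times the NCE 30 score or more, with one-sided Welch's p below 0.05 to guard against noise.
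7. Verify the dominant charge by LC-MS and store reference spectra at the chosen NCE, since patterns change with energy.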